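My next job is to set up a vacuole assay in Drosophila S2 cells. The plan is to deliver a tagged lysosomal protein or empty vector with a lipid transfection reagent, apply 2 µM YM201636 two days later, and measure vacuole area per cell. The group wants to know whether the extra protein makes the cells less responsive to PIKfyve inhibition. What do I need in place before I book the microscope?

Any vacuole area I record will come from two things together: how much drug stays dissolved, and how the cells respond to it. I want the second, so I have to look after the first.

YM201636 comes out of solution easily in the presence of various transfection reagents. The evidence is informal, and while residual reagent is the likely culprit, the drug may simply dissolve poorly at micromolar levels. If I pipette it straight in and some drops out, I could credit our protein with resistance that is really a lower dose. Seeing vacuoles wouldn't warn me. HeLa cells show a mild effect after four hours at 100 nM, which is a twentieth of what I intend to add.

Washing beforehand works in transfected HeLa cells. Fly cells may differ in sensitivity, so I'll borrow the procedure and check delivery. I can't count on the two-day wait to protect me.

First, I'll make up the drug in fresh medium that has had no contact with transfection reagent. Next comes the part I mustn't skimp on: removing the old medium and washing at least three times with complete medium. I'll be gentle, as S2 cells attach loosely, and handle the vector and vehicle wells identically. Then I'll add the drug medium and scan for precipitate under the microscope before judging the cells.

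For the delivery check, I'll wash mock-transfected and untransfected wells the same way, dose them from the same tube, and count vacuoles early, since a saturated response could hide a difference. I'll also keep a mock-transfected well with vehicle alone, so I don't call reagent particles drug. If precipitate appears in the untransfected well, washing won't help, and I'll revisit the stock, dilution and dose.

I'll book one session for that check, then run the comparison with every well washed.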